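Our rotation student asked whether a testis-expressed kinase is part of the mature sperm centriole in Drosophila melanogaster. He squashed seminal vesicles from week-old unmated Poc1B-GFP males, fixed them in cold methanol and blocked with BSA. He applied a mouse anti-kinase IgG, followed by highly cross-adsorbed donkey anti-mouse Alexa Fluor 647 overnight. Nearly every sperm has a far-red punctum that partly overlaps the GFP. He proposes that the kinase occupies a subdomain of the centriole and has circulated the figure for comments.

Repeat the staining with an anti-mouse VHH nanobody or chicken IgY secondary, and include mature sperm that receive no primary. Whole IgG secondaries from donkey or goat usually label this very location without help, and partial overlap with a centriole marker is just how that artifact looks. The proposed subdomain may contain no kinase at all.

For the repeat, fix, block and apply primary as before, then incubate in the replacement conjugate at 4 °C overnight. Pass the slides through three five-minute changes of PBS with 0.1% Triton X-100 and three changes of PBS before counterstaining DNA and mounting. Keep Poc1B-GFP, since most other centriole markers are gone by this stage.

Read the secondary-only slide first, with the same handling and acquisition settings as the experiment. The base of the mature nucleus must be free of signal, or the dilution or product must change. Dark centrioles in spermatocytes or early spermatids offer no reassurance, because those stages can escape the binding.

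The mouse primary could also adhere, so run matched nonimmune mouse IgG. Any punctum that remains specific to the anti-kinase antibody should then be confirmed in kinase-deficient sperm or with fluorescently tagged kinase.

A chicken primary would let him eliminate mammalian IgG entirely, provided he avoids goat or donkey anti-chicken. He could detect it with an anti-IgY VHH, if available, or conjugate it. For conjugation, react 2 mg/mL carrier-free antibody in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for an hour, and desalt away free dye. The signal will be weaker, and the proper blank becomes nonimmune IgY at equal dye load and concentration.

This advice rests on qualitative observations with a small range of alternative reagents, and the benefit of direct conjugation is inferred, so his own blanks must decide. With the cause unexplained, he should not presume that serum, Fab fragments or a briefer incubation would cure it.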